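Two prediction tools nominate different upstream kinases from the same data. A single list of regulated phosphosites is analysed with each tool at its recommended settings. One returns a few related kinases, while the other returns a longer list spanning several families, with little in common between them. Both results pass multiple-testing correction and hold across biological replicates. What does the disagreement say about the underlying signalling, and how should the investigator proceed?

By itself, the disagreement says little about the signalling. It most likely reflects how the tools assign sites to kinases. Replication and multiple-testing correction cannot settle it, because each tool carries the same assumptions into every replicate.

The likeliest cause is different evidence: models built on motifs and homology group related kinases, while those trained on annotated substrates may assign the same well-studied sites to several families. Next come differences in kinase coverage, score thresholds and background. A whole-proteome background can make kinases look enriched simply because their substrates are easy to detect.

First check whether each tool even includes the other's hits. Then export both sets of assignments and run one enrichment test on the shared kinases, using all quantified sites as background, similar substrate set sizes, and separate lists for increases and decreases. Convergence implicates settings or statistics, while persistent disagreement implicates the assignments. Kinases supported by the same sites count as one finding, even across families, whereas distinct site sets could reflect several active pathways.

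Stricter cutoffs usually separate substrate sets, but for GPS 5.0 tyrosine kinases they increase overlap, linking distant relatives. For each tool and kinase class, try several cutoffs and flag pairs with a Jaccard index (shared sites divided by sites in either set) of about 0.5 or more. Use the cutoff with the least overlap and adequate site coverage.

Prioritise the remaining candidates by expression, activation-loop phosphorylation and curated substrates. Test the best two or three with brief treatment using two unrelated inhibitors each, or with genetic depletion, and see whether their predicted sites respond.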